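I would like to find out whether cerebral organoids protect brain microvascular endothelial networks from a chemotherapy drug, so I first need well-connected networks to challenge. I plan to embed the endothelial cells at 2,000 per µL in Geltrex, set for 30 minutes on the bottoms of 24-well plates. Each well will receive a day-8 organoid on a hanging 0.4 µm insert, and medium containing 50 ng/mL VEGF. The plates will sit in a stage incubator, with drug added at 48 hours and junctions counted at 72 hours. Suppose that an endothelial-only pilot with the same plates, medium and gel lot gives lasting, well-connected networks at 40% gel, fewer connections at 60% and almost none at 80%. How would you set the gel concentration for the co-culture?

My starting choice is 40%, since it gave lasting networks with the same plates, medium and gel lot. I still need to ask whether anything about the co-culture would overturn that result.

Could such a dilute gel fail to set or hold the cells? The pilot argues directly against that. Could something below 40% be better? Possibly, but I need well-connected networks rather than an optimum, and further dilution risks losing the gel. Would 60% leave more room to see an organoid benefit? It might reveal stimulated growth, but the question is whether existing connections survive a drug, so starting with fewer would work against me.

The organoid is the main thing the pilot did not test. It cannot invade through 0.4 µm pores, but it can consume nutrients and release growth factors or proteases. These might loosen the matrix, although nothing here shows that they will, and raising the concentration would accept a measured loss of connectivity to guard against a speculative problem. The insert could also press on a tall gel, but that is a matter of gel volume rather than percentage.

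The more consequential assumption is that networks with and without organoids will be equivalent when the drug arrives. They will already have spent 48 hours in different conditions. More junctions at 72 hours could then reflect better assembly or continued growth, and I could mistake that for protection. Changing the gel would not remove this ambiguity, whereas imaging before dosing costs little in a stage incubator.

I would use 40% Geltrex in every well. I would count junctions in the same fields at 48 and 72 hours, and include vehicle wells both with organoids and with empty inserts, so that drug-induced loss is judged against each condition's own course. I am fairly confident that 40% will provide networks worth challenging, though the pilot says nothing about whether organoids will protect them.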